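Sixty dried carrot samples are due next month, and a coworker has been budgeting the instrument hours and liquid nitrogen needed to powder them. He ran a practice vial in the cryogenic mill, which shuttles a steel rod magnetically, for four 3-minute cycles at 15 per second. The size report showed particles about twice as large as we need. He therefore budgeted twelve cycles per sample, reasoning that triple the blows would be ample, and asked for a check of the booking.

This booking could triple the grinding hours and still deliver unusable powder. Counting blows assumes that each does useful work. At an excessive rate, size can stall however long the mill runs, and very long runs may even coarsen the product. A moderate rate can give roughly half the diameter with fewer blows.

Before ordering nitrogen, he should fill four vials with the intended sample mass and assign them rates of 8, 10, 12 and 15 per second. Keep his original four cycles, with a 5-minute precool and a minute of cooling between them. From each laser diffraction report, divide every bin's volume fraction by its diameter, add the quotients and take the reciprocal. The smallest result, called D[3,2], identifies the rate to use.

Next he should try 1-, 2-, 3-, 4- and 5-minute cycles at that rate. Provided it meets our target, the earliest point where improvement stops sets the budget, with cooling time added.

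There is little evidence across materials, so he should replicate the best rate and its neighbors before committing all sixty samples.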